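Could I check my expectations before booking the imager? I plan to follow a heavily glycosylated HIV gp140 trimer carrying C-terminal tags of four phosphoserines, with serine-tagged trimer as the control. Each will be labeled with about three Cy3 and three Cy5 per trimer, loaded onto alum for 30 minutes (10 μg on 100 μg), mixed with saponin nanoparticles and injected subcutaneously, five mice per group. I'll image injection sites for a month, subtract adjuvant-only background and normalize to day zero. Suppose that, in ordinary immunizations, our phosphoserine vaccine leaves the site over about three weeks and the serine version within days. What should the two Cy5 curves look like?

The labels could alter the binding being measured. Amine-reactive dyes consume lysines and, if sulfonated, add negative charge that might hold the serine control on alum. However, six dyes are a modest change to a large glycoprotein, and sulfonates bind alum weakly. Interstitial phosphate and proteins should still displace the control, while multiple phosphoserines remain anchored by ligand exchange.

Alum could also crowd the dyes, quenching the day-zero signal and distorting normalization. Roughly 2 × 10^13 trimers on a few hundred square centimeters of nominal surface would sit tens of nanometers apart, well beyond efficient energy transfer. Local crowding might bend the early curve, but hardly enough to conceal days versus weeks.

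Transfer from Cy3 would make the signal depend on trimer integrity if Cy3 were excited. Direct Cy5 excitation largely avoids this.

The curves should therefore follow the known retention. Both start at 100%, with the serine signal falling steeply toward background within several days to a week. The phosphoserine signal should decline gradually, perhaps after a small initial drop, remaining substantial in the second week and becoming low by weeks three to four. The planned month is suitable, with daily imaging at first to resolve the control's decline.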